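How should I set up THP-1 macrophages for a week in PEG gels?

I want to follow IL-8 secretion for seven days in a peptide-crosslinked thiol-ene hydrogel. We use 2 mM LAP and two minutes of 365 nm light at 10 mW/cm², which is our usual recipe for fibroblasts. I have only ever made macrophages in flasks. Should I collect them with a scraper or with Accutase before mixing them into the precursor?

You can skip detachment altogether by embedding the cells while they are still monocytes. A recipe that suits fibroblasts, or even undifferentiated THP-1 cells, can still give poor survival with flask-made macrophages. Gentler lifting may not solve this, because sensitivity to polymerization radicals is the suspected cause.

Cast thin gels with 5 million untreated cells/mL using your current light settings. Put each in 500 µL RPMI with 10% serum and 200 nM PMA for 72 hours. Then wash at least twice and begin your time course in PMA-free medium.

Do live/dead imaging 1, 3, and 7 days after casting and again at your endpoint, and normalize IL-8 to the viable count. To confirm that you have macrophages, recover cells with collagenase and run flow cytometry for CD11b and CD68, alongside flask-made macrophages and cells from gels given no PMA.

Labs don't all get the same outcome, and this isn't established for stiffer gels or primary cells. Test a handful of gels in each order to see what holds for yours.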